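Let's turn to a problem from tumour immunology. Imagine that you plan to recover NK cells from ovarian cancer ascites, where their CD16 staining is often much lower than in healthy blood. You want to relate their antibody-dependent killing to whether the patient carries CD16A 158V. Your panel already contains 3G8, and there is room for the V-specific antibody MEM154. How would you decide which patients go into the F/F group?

You should sequence the cells' CD16A cDNA at position 158, using primers that exclude the closely related CD16B. Check that known genotypes come out right and that controls without template or reverse transcriptase are blank. Then let 3G8, which binds both variants, tell you about surface expression.

It is tempting to call every MEM154-dim patient F/F, since the antibody types fresh, CD16-bright NK cells well. But NK-92 cells transfected with a V plasmid are dim with it too, despite clear 3G8 staining. Whether it can type CD16-low patient cells remains uncertain. To find out, you would need sequence-verified V carriers and F/F samples that separate reproducibly at this low expression.

Why does the antibody falter on those transfectants? Probably they have too little receptor, as primary NK cells can be ten to a hundred times brighter for CD16. That explanation is unproven, but it gives you reason for care with your dim cells, and sequencing works whatever the cause. So place a patient in the F/F group only when the sequence says so.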